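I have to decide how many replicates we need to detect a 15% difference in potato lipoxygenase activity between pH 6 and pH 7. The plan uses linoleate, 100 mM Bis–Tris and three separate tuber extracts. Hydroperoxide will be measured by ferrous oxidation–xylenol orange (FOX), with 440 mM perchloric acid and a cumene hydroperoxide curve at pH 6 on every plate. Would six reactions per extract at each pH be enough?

Before calculating power, I notice that only one of my two groups is in the same solution as the standards. If a measurement's scale shifts with the solution, the other group carries a fixed proportional error. Averaging reduces scatter and leaves that error untouched, so more replicates would just make me surer of a wrong number.

The pH 7 group is the exposed one. In Bis–Tris, the cumene standard responds about a sixth more strongly at pH 7 than at pH 6, which is as large as the difference I'm seeking. I could invent an advantage for pH 7, or erase a real one for pH 6.

So calibration comes before the replicate count. FOX remains sensitive to sample buffer and pH however convincing the acid excess looks; in Tris the signal roughly doubles from pH 8 to 10. No one has pinned down why, and I need slopes from my own solutions. Every plate will carry standards and a blank at both pH values, made from the reaction buffers at 100 mM. I'll subtract no-enzyme controls and divide by the slope for that pH. Then I'll choose the number of replicates from a pilot converted this way, allowing for uncertainty in both slopes.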